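How do you know that something works, as opposed to looking right?

Take red blood cells, extract cholesterol, and then return it. Your lipid assay can say that it's all back. But the cells still struggle through a filter, and the cholesterol-rich patches around their rims are still missing. We don't know why those fail to reappear.

Or change two residues in a mouse protein to stop it being cut. You find the usual quantity, in the usual place, with its usual partner. Yet the mice can look as though you'd deleted it, possibly because you've harmed its structure or prevented cutting that it needs.

Each time, we verified something short of performance, and assumed the rest.

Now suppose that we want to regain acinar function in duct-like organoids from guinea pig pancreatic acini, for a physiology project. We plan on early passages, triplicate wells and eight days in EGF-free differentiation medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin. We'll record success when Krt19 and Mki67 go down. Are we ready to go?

Once again, nobody is measuring performance, so a late failure would be invisible. Those markers are our lipid assay, or our nicely positioned protein. Making enzymes is our trip through the filter. We could declare victory over cells that have merely become quiet and less ductal.

And here is something you couldn't guess. In mouse organoids, the very drugs that begin redifferentiation hamper its completion, by a mechanism still unresolved. Leave them in, and both markers fall while the late surge of Amylase and Cpa1 is muted. Guinea pigs may differ, so let's check.

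Give both drugs on days 0 and 2. On days 4 and 6, swap all the medium for medium without them. Keep other wells on both drugs throughout, and others on neither. Then pick your schedule by Amylase and Cpa1 on day 8.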